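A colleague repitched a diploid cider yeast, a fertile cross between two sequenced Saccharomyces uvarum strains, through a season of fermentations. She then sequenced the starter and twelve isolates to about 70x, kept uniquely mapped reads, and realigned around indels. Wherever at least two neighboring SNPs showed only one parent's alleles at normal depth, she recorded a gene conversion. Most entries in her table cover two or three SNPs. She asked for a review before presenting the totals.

The totals are not ready, because most entries rest on too few markers. Real conversions are rare among tens of thousands of SNPs, so occasional heterozygotes miscalled as homozygotes can fill much of the table. Neighboring SNPs share reads and can fail together despite her careful alignment. Normal depth only argues against deletion.

She should recount using runs of at least ten consecutive SNPs homozygous for the same parent, applying that rule before merging nearby runs. Everything shorter belongs on an unconfirmed list, with no mechanism attached.

Ten has limited empirical backing, so she should also sporulate several isolates and sequence all four spores of a tetrad from each. A real tract segregates 4:0, whereas 2:2 or an occasional 3:1 shows that the isolate was still heterozygous. For each SNP count, she can divide contradicted tracts by tested tracts, then apply to all twelve isolates the lowest cutoff at and above which none fail.

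Her presentation should show totals at several cutoffs and acknowledge that real short conversions will be missed.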